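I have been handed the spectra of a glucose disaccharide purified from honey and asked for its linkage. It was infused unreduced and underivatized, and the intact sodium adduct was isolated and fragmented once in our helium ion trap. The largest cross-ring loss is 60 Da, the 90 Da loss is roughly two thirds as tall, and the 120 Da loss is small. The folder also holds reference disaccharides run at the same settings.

My instinct is to match this against the ordinary linkage patterns. Is there any reason those would not apply? They can mislead when the ion has been made by cutting the 3-arm off a 3,6-branched residue as the last step. That history moves the 60, 90 and 120 Da losses of a 1→6 linkage from about 5:3.5:1 to about 4:6:1, so a pure compound can pass for 1→3 or a mixture. With such an ion, I would reverse the cleavage order to check.

Here the precursor is an intact disaccharide. Its reducing glucose carries one sugar and was never branched, and no earlier cleavage was used to make the ion. There is no order to reverse, and the ordinary comparison is right.

A 1→4, 1→3 or 1→2 linkage would show fivefold dominance of the 60, 90 or 120 Da loss, respectively, and I see none of those. My 90-to-60 ratio is near 0.7, with a weak 120 Da loss, as expected for 1→6. I will overlay the reference already in the folder and report a 1→6 linkage.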